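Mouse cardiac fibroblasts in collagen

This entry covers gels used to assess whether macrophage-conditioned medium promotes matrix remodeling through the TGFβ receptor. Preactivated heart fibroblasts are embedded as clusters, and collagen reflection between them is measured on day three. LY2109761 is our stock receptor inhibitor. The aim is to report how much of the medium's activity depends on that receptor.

Titrate the inhibitor against remodeling, with drug-only controls, before testing conditioned medium. In human dermal fibroblasts it suppresses remodeling near 2 µM but causes it through MEK–ERK at 20 µM. That evidence is limited, and cardiac cells need their own calibration.

1. Compare purified TGFβ (T) with vehicle (C), because inhibition is measurable only across a clear gap.
2. Apply 0.25 to 20 µM in threefold steps, 90 minutes before TGFβ, to span suppression and rebound. Equalize DMSO at 0.2% or below to control for solvent.
3. Duplicate the series without TGFβ. Signal above C exposes drug-driven remodeling that you might otherwise credit to other macrophage factors.
4. Compute (T − D)/(T − C), with D the signal for drug plus TGFβ. Read every point, because monotonic fits hide reversals.
5. Assay SMAD, survival and the phospho-ERK to total ERK ratio, since the first two can look perfect during an overdose.
6. Carry forward the lowest nontoxic dose that blocks SMAD and remodeling without elevating ERK. Recalibrate if feeding changes, because exposure changes too.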